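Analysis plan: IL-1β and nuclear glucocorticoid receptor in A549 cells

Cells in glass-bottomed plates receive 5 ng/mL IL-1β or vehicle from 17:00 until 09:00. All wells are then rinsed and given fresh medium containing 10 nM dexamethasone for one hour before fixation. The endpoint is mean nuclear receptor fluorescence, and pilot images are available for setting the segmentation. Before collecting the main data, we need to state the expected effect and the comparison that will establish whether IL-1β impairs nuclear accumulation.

We expect roughly 100% of the steroid-only signal under this schedule. Rinsing removes IL-1β, and inhibition appears to require both overnight exposure and cytokine during the challenge.

We will therefore add a pretreated arm that receives 5 ng/mL IL-1β again with dexamethasone, and make its comparison with steroid alone primary, expecting about 70%. A co-treatment-only arm should remain near 100%. All arms will be rinsed identically and scored as 100 × nuclear intensity / steroid-only nuclear intensity. These expectations rest on limited evidence, so confidence intervals will show whether a small deficit could remain after rinsing.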